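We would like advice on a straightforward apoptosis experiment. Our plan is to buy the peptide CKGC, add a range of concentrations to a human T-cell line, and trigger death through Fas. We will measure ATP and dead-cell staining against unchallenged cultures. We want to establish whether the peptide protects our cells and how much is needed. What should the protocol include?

A quick run could conclude that CKGC is useless, or worsens death, without ever testing the form known to protect. Suppliers generally leave the ends free, and there are reports of severe cell damage from that form. Protection in a human T-cell line is established for capped peptide pretreated with dithiothreitol (DTT).

Write N-terminal acetylation and C-terminal amidation on the order, and check that the certificate lists both. Get the capped serine version as your inactive control. Incubate each with DTT in water at 37°C for half an hour, and keep final DTT equal across wells. In responsive cells, expect protection to appear around 400 μM, with nearly normal ATP at 600 μM.

If you already own uncapped material, first plate it at 10–600 μM without Fas, keeping preparation, medium, density and timing as planned. Compare both readouts with vehicle of matching pH and DTT. Use it only if your working dose retains roughly 90% viability or more, and otherwise screen fresh capped peptide likewise. Since you are buying anyway, start with the capped pair.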